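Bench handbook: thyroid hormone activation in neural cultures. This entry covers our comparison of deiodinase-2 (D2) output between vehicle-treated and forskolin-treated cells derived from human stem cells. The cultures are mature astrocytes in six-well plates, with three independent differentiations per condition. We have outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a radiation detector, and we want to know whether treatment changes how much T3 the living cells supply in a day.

Medium can test negative despite active D2 when new T3 stays inside cells or is destroyed. That risk calls for a sonicate assay in young, precursor-rich cerebral organoids. Mature astrocytes export their T3, so sample the medium as usual.

1. Purify the tracer on LH-20 that day, because contaminating iodide raises the background.
2. Give every well the same tracer and total T4 concentration, because the rate depends on substrate.
3. Incubate cell-free wells alongside the cultures to account for spontaneous breakdown.
4. Collect medium at several times up to 24 hours, so that you can choose a linear interval with under 20% of the T4 consumed.
5. Precipitate proteins with cold methanol and chromatograph the diluted supernatant to separate T3 from T4 and iodide.
6. Multiply the blank-subtracted fraction of counts in T3 by total pmol T4, then double it, because half the label leaves as iodide.
7. Divide by hours and mg cell protein, and average the wells within each differentiation, since differentiations are your independent replicates.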